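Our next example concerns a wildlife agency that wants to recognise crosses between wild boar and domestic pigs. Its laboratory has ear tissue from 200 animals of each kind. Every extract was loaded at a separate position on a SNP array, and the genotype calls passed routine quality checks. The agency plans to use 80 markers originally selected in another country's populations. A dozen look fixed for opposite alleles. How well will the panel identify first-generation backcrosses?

Count the alleles in each reference group and simulate directly from those frequencies. At each marker, take twice the number of homozygotes for the allele, add the heterozygotes, and divide by twice the number of animals called. Build an F1 by drawing one allele from each population, and a backcross by pairing an F1 gamete with a parental gamete. Classify many such animals alongside simulated purebreds, and tabulate the mistakes.

Now, some of you will distrust those fixed markers. When would that suspicion call for an adjustment? It would if many animals' DNA had been mixed before going on the array. Frequencies are then inferred from signal intensity, noise adds to Fst, and a rare allele may disappear into the background. The populations look further apart than they are.

But look at how these samples were loaded. Each animal was read separately, so even a lone carrier shows up as a heterozygote. Ordinary sampling uncertainty remains, and you can bootstrap animals to describe it. Since the markers were also chosen elsewhere, the standard simulation is appropriate.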